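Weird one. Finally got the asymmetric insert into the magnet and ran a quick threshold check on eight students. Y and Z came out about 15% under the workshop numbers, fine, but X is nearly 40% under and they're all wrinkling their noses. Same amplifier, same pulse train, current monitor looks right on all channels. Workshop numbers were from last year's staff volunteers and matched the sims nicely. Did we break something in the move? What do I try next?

Probably nothing broke. My bet is deeper head position plus younger volunteers. In an asymmetric insert, X tends to stimulate the face, and its threshold can rise much more steeply than Y or Z with both outward position and age. Without imaging, workshop heads can easily sit too far out, since the shoulders only block the way in. Matching the sims doesn't rule that out.

Before anyone else goes in, check the mounts and X connections, then compare field per amp with the workshop values using a pickup coil, both centrally and where the face sits. That catches wiring faults that the current monitor would miss. Check the waveform too, in case newly enabled pre-emphasis adds overshoot. If the field differs, stop and sort that out first.

If it matches, measure the glabella's offset from isocentre on localizers and recreate the workshop setup. Retest X in two or three students in the real RF coil, fully in and then 2 and 4 cm out, ramping up from low amplitude. Divide the gap by that slope to see whether a plausible shift explains it. A strong depth dependence means you need a fixed head stop. Bring back a couple of last year's staff too. Reproducing their old thresholds points to the cohort, but doesn't validate those limits for students.

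Should everyone still read low, check for vibration, which only appears in the main field and can tickle the nose through anything touching the face. Meanwhile, base your X limit on the new, lower thresholds. Finalise it with 20 to 30 people across your intended ages at the deepest position, remembering that half feel stimulation at the median.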